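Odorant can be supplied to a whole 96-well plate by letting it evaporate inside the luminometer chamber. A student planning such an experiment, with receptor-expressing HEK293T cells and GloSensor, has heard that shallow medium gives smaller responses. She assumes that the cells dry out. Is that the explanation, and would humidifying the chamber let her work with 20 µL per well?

The loss itself is real: reducing the medium from 50 to 20 µL lowers the peak vapor response by roughly two thirds. Its cause remains unsettled. Drying is one candidate, but withdrawing medium also withdraws the reporter's substrate, which may dim the light. Humid air would address only the first of these, so she cannot assume that it will restore the signal. Avoiding the loss does not require knowing its mechanism. She should put the plate into the chamber with 50 µL in all wells, including those used as blanks.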